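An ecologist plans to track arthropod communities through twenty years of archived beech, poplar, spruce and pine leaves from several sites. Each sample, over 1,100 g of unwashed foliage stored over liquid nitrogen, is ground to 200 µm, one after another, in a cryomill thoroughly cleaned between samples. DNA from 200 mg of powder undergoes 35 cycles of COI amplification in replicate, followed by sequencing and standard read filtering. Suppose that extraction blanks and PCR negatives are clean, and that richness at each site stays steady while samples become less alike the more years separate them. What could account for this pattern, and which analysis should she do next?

My first thought is the mill, since extraction blanks never pass through it. Carryover could make neighbouring years look alike, but only if milling followed chronological order and residue supplied a substantial share of detections. Even a generous 100 mg left after cleaning would be roughly one part in ten thousand of the next sample. That might yield occasional stray reads, mostly filtered out, but hardly a twenty-year gradient.

I also wonder about DNA ageing. Over liquid nitrogen, degradation should be negligible, and appreciable damage should leave older samples poorer in taxa, whereas richness is steady. Random missed detections would add dissimilarity at every time gap without making it grow.

I therefore read this as real compositional turnover, with taxa disappearing locally and others replacing them at about the same rate. Next, she should partition temporal beta diversity into replacement and nestedness within each site and tree species, and relate those components to years elapsed, using permutations that respect each series. I expect replacement to dominate. She can then identify the taxa gained and lost, and test whether the same newcomers are making different sites more alike over time.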